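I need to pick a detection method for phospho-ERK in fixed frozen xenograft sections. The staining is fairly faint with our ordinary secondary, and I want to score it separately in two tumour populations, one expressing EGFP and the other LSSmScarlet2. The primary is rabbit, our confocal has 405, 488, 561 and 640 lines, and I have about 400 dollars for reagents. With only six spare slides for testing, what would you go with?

I'd use a biotinylated anti-rabbit secondary followed by streptavidin Alexa Fluor 647. It usually gives a useful gain, and small vials plus an avidin/biotin block should roughly fit your budget. Tyramide is stronger, but its usual peroxide block can abolish LSSmScarlet2 fluorescence even at 0.3%, and you need both reporters to assign cells.

Block endogenous biotin, then block with 5% serum and 0.1 to 0.3% Triton in TBS. Apply the primary overnight at 4°C, the secondary at 1:200 for an hour, and streptavidin at 1:500 for 45 minutes. Skip methanol and heat retrieval, even if the antibody datasheet suggests them, because both threaten the reporters.

Image DAPI with 405 and phospho-ERK with 640. Both reporters use 488, so collect EGFP at about 500 to 540 nm and LSSmScarlet2 at 590 to 630 nm, checking bleed-through in areas containing only one population.

Use one slide for your ordinary secondary, two for streptavidin at your current and double primary concentration, and one without primary. Keep two for follow-up, and photograph the reporters before staining so that you can spot any loss. If a slide carries several sections, a hydrophobic pen lets you test more conditions.

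If the signal remains faint, try 647 tyramide on those last two, with and without primary, borrowing reagent if you can since a kit could consume the budget. Omit the peroxide block, and give one section tyramide but no HRP conjugate to see whether endogenous peroxidase interferes. Keep the reaction to 5 minutes and check that dim red cells survive, since the buffer's small amount of peroxide may also affect them. If you need the block or the reporters fade, align the images with your prestaining ones using DAPI, or use chicken anti-GFP and a non-rabbit anti-RFP that recognises LSSmScarlet2. If biotin background is the problem instead, a brighter direct secondary such as Alexa Fluor Plus 647 is the simplest alternative.

Score both populations within each section, at matching depths. Phospho-ERK decays quickly before fixative arrives, so a bright rim and faint core may reflect fixation, which amplification cannot correct.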